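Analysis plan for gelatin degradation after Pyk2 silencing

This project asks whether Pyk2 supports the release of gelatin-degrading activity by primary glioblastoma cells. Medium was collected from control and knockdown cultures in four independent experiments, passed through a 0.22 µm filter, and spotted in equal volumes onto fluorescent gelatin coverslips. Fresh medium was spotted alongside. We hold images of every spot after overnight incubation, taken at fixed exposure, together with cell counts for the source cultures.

Fluorescence loss will be interpreted as digestion and measured by standard thresholding. Dark gaps need separate mechanical scoring when attached cells can pull and tear the coating, which Pyk2 silencing may promote. Here the coverslips received only filtered medium, so no cells were present to exert traction, and that scoring is unnecessary.

Images will be coded and given identical illumination correction. One threshold will be selected from fresh-medium spots and clearly digested regions, then applied throughout. Within an equally sized region in each spot, we will measure the area below threshold, subtract the matching fresh-medium value, and divide by the source culture's cell count per milliliter of collected medium. Mean fluorescence loss will also be recorded, because soluble enzymes may dim the coating evenly.

Replicate spots will be averaged to give one value per condition per experiment. Control and knockdown will be compared as four pairs, and we will report the mean difference with its confidence interval. Conclusions will concern released activity, since this design does not measure digestion at invadopodia.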